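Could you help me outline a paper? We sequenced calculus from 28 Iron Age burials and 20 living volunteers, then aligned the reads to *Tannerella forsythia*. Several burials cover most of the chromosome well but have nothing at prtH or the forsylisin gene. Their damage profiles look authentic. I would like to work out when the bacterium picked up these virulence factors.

Assemble each sample de novo and identify its *Tannerella* by average nucleotide identity (ANI) before interpreting those gaps. Your burials may contain *Candidatus* Tannerella abscondita, a sister species that still exists and lacks both genes. Its reads align to your reference, and damage only supports their age. True *T. forsythia* already carried both genes in antiquity.

Bin the contigs, and accept genomes that are at least half complete and less than 10% contaminated. Combine them with ancient, modern and cultured genomes spanning the genus, including unnamed ones. Run dRep at 95% ANI, then check that each cluster is a clade in marker trees. Plot completeness and contamination alongside to rule out grouping by quality.

Now remap against representatives of all clusters together, flagging mixed samples, and compare gene frequencies through time within each species. Verify absences in the reads, especially for forsylisin, which assembles unreliably. Never name a species from the gaps alone.

If your trend disappears, the paper is about which species each person carried, and there is no acquisition to date.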